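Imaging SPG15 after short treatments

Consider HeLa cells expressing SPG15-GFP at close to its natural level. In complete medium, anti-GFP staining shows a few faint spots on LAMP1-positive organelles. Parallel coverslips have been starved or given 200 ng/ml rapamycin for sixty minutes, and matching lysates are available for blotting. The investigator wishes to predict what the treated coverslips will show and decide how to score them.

Expect starvation to add spots and rapamycin to remove even those seen in fed cells. Kinase activity cannot predict this, because both treatments lower it. The useful question is where each leaves mTORC1. Starvation frees it from lysosomes, but rapamycin retains it there, possibly obstructing SPG15.

Co-stain for mTOR to verify dispersal or retention. Score spots per cell with a single threshold, zeros included, and express each mean relative to its vehicle control. The obstruction is hypothetical and the imaging evidence is qualitative, so measure the size of the loss yourself.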